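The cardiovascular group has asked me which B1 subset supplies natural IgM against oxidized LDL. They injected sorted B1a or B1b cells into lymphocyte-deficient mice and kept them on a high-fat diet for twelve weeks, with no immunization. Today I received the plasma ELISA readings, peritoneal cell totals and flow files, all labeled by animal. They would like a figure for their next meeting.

I should relate each animal's oxidized-LDL IgM to the numbers of B1a and B1b cells it finally carried. Twelve weeks leaves room for a B1a graft to become partly B1b, and then neither group means nor IgM per total B cell would isolate a subset.

I will draw the B1 gate without CD5 (CD19-positive, IgM-high, IgD-low, CD43-positive, CD23-negative), then set the CD5 split from a staining control and normal mouse cells. Live peritoneal yield times each subset's fraction of live cells gives my two counts. Their distribution by group will be the first panel. The next panels will show specific IgM against each count, with Spearman coefficients and within-group trends. Total IgM will check graft function, and total B1 number will show whether engraftment alone explains as much.

The evidence for drift is slight, comes from immunization work, and is inconsistent between labs. I must look for it here without assuming that B1b cells dominate natural antibody. If the grafts stayed true to type, I can compare the groups directly.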